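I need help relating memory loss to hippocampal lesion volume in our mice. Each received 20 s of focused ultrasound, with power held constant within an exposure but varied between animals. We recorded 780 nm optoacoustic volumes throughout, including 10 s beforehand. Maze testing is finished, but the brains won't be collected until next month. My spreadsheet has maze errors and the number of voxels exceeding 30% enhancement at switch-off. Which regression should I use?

Rebuild the volume column before fitting anything, because it may omit the most damaged tissue. Heat raises the optoacoustic signal, but coagulation in brain at this wavelength can reverse that rise, probably because added scattering keeps light out. A destroyed core can finish below your 30% line while warm, surviving tissue passes it. That could scramble the ranking of your mice.

Return to the time series and calculate (S − B)/B, where S is a voxel's signal and B its baseline median. Exclude voxels that drop from the first moment of heating as likely limited-view artifacts. Those that go up and then down must stay.

Next, assign each voxel a distance from the focus, r = √(x² + y² + (z/h)²), where z follows the beam and h is axial divided by lateral focal width. Average the traces in shells about 0.25–0.5 mm thick. The moment the innermost one heads downward is the probable, though unverified, start of the lesion.

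Fit every shell with A(1 − exp(−t/τ)), stopping at switch-off so that cooling cannot imitate damage. A lesioned shell has a rise clear of noise, an interruption of that rise and a poor fit, initially R² < 0.95. Where breathing disturbs the traces, use a minimum derivative below −5% per second instead, bearing in mind that this alternative has very little validation.

Calculate V = (4/3)πhr³ at the inner and outer radii of the outermost lesioned shell. Regress maze errors on the range midpoints, then repeat with each bound and with one extra shell, since underestimation is possible. Trust only conclusions that survive these changes.

Verify that unsonicated regions remain flat, that targets are within the 1–2 cm optical reach, and that large vessels aren't distorting the shape. Experience elsewhere is mixed, so keep the regression provisional until next month's histology tests the signature and calibrates both thresholds.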